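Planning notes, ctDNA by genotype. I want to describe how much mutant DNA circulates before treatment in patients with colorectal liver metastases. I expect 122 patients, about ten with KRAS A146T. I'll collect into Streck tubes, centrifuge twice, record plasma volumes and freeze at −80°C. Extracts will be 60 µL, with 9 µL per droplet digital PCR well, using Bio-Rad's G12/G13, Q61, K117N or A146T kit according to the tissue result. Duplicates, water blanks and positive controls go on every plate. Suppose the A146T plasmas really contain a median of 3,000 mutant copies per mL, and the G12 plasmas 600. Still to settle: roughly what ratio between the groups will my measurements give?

Following a mutant fragment from the vein, I first see it stabilised in a Streck tube and staying in the plasma through both spins. Any leukocyte lysis adds wild-type DNA, which changes allele fraction but hardly affects mutant copies per mL. Extraction leaves some fragments behind, but I see no reason for that loss to depend on the KRAS codon.

Each well then receives 15% of the extract. Assuming 4 mL of plasma, that is at most about 1,800 mutant copies for A146T and 360 for G12. Among roughly 15,000–20,000 droplets, both are well above the detection limit and far from saturation. Unread volume is handled by the concentration calculation.

The one step where the groups part ways is the kit, so could the A146T assay overcount? Digital PCR scores droplets at endpoint, so modest efficiency differences change brightness more than counts. False positives usually amount to a few droplets, against the hundreds here. Amplicon length matters more, because a fragment broken within the target goes uncounted. For fragments around 165 bases, illustrative amplicons of 60 and 80 bases would capture roughly 64% and 52%, a difference of about 1.2-fold. That could nudge the ratio either way, but it comes nowhere near creating or erasing a fivefold gap.

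I therefore expect a ratio of about five, with A146T higher, and perhaps four to six from assay differences alone. Both absolute medians will read somewhat low, and having only ten A146T patients will contribute more uncertainty than the kits do.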